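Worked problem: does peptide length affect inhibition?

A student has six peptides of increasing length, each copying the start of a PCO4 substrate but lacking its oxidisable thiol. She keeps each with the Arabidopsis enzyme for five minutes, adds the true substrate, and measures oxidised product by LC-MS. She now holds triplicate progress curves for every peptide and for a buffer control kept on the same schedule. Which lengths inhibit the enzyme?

Curves like these arise from two successive encounters. PCO4 first meets a peptide it may bind but cannot oxidise, and only later meets substrate. The first encounter can leave it several times more active, possibly through a lasting conformational change. During the second, the peptide may compete with substrate. The measured slope combines both effects, and enhancement can win so decisively that an inhibitor looks stimulatory. Because the buffer control undergoes neither effect, dividing by it cannot separate them.

The student needs new curves in which both peptides reach the enzyme at the same moment.

First, she prepares a pH 8 enzyme mix of 0.2 µM PCO4, 40 µM Fe(II) and 2 mM ascorbate, and a substrate mix of 40 µM substrate and 10 mM TCEP in the same buffer. For the deciding measurement, she includes 400 µM test peptide in the substrate mix. For a separate preincubation measurement, she moves it to the enzyme mix. Each version has its own vehicle and unrelated-peptide controls.

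Next, she keeps the mixes apart for six minutes at 25 °C and combines them one to one. She transfers aliquots into formic acid at 0, 0.5, 1, 1.5, 2 and 5 minutes, and fits each curve only as far as it stays straight.

She then divides every slope by the appropriate vehicle slope. A length counts as inhibitory if its simultaneous-addition ratio is under one by more than the controls vary, and a dose-response performed that way confirms it. A ratio close to one still permits binding, since enhancement may not vanish entirely.

Finally, she examines the preincubated ratios. A decrease relative to simultaneous addition suggests slow inhibition, and an increase suggests priming. Before claiming activation, she checks that the effect exceeds that of the unrelated peptide and that the absolute rate exceeds that of freshly diluted enzyme. This behaviour is known only for mimics of one substrate, so her paired measurements also test whether it applies to her series.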